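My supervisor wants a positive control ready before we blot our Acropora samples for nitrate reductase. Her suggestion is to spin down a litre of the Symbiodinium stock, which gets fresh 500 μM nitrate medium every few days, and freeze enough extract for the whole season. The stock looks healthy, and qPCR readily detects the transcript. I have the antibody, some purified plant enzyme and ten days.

A control has to contain plenty of the protein, and this stock may not. Symbiodinium kept comfortably on nitrate often blots faint or blank, so I could spend the season troubleshooting a working assay. The qPCR is no reassurance, because the transcript can stay level while the protein swings widely. I need cells that have just regained nitrate after going without.

On Monday I will save some stock and wash three exponential cultures into nitrogen-free medium. On Friday I will sample them and split each three ways, into 500 μM nitrate, 500 μM ammonium and more nitrogen-free medium. They go under roughly 150 μmol photons per square metre per second, with harvests at hours three and six. The nitrate flasks must stay free of ammonium, and I must not leave harvested cells sitting in nitrate-free wash.

I will compare the background-corrected 110 kDa band, divided by cytochrome f, with the plant enzyme alongside. Our strain may need different timing, so I will aliquot only an extract whose induction repeats across cultures, and check its band by peptide competition.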